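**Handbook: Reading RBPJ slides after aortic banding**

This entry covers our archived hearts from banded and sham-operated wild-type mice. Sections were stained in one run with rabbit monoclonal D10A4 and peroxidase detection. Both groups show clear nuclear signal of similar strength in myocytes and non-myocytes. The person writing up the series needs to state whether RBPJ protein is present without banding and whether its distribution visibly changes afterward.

Comparisons of resting and stressed heart can mislead when the antibody is T6709. That clone tracks Notch activation, so shams look nearly blank and injury seems to create the protein. These slides were stained with D10A4, a total-RBPJ antibody, and can be read in the normal way.

1. Examine the slide without primary antibody, because endogenous peroxidase or secondary binding can imitate a signal.
2. Confirm that sham staining is mainly nuclear, with only faint cytoplasmic color. Labs have had mixed results with RBPJ clones, so check the pattern yourself, using knockout tissue if it is available.
3. Score positive nuclei as a fraction of all nuclei in matched regions of each animal. Keep myocytes and non-myocytes separate, since banding can change their proportions.
4. If the scores agree with the visual impression, report that RBPJ is present at baseline and shows no obvious change in distribution. Keep statements about intensity qualitative, because chromogenic staining can miss modest differences.
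5. Limit the conclusion to the protein, since total RBPJ does not measure Notch activity.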